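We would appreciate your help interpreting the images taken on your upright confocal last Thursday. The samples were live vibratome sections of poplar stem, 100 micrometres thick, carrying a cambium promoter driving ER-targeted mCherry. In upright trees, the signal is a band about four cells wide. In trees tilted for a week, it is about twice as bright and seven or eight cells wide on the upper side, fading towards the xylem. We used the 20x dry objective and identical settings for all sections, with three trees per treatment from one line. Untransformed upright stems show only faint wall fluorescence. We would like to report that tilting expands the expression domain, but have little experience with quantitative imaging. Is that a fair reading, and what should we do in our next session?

Not yet. You can report a brighter, wider band of fluorescence, but the promoter's domain may be unchanged. Doubling the brightness lifts faint edges into view. Tilting also stimulates cambial division on the upper side, which can widen the cambium itself and carry long-lived mCherry into young xylem, fitting the fade you see.

In your existing images, check for saturation, subtract background and plot intensity across the cambium. Scale each profile to its own peak and compare widths at half maximum, in cells and micrometres. If they match, brightness explains the apparent expansion. Treat each tree as one replicate.

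For the next session:

- Bring tilted untransformed stems, since tension wood may fluoresce differently, and a second line if available.
- Image upper and lower sides of each section at the same depth below the cut, setting exposure on the brightest sample.
- Use a water immersion objective if possible, with the pinhole at one Airy unit, to confirm that the outer cells show an ER pattern, a network and a ring around a dark nucleus. Raise the exposure for this check. Filled nuclei and cytoplasm would suggest that some mCherry has missed the ER and moved in through plasmodesmata. This may not happen in poplar, but leave any cells with only that pattern out of the domain.
- Add calcofluor white so you can compare labelled cells with total cambial cells in each file.

If the band extends beyond the cambium, fix matching stems for in situ hybridisation against mCherry. Transcript in those outer cells would support expansion, whereas protein alone would suggest carryover or movement.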